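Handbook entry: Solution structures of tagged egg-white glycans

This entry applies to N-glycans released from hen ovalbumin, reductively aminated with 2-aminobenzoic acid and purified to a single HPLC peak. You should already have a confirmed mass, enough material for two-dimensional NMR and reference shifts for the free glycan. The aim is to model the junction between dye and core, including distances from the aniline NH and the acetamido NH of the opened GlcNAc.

1. Screen from pH 6 right up to about 10, sampling densely above 8.5 and including 9.4, the leading candidate. Textbook exchange rates favor 7.5 to 8, but the aniline NH can still be broad there, and the amide can withstand more base than predicted. Because 9.4 derives from a single hyaluronan compound, screen every new glycan.
2. Record these 1D spectra in 95% H2O/5% D2O at the planned NOESY temperature, because exchange depends on temperature.
3. Acquire the NOESY where the poorer of the two linker NH peaks is strongest, since you need both. Other amides are unreliable guides.
4. Compare proton and carbon shifts at that pH and at pH 6. Agreement supports using the model near neutrality, while disagreement may restrict it to alkali.
5. Borrow known conformations only for residues whose shifts match the free glycan. The opened ring is flexible, so fit an ensemble to its NOEs and three-bond couplings.
6. Never apply the alkaline conditions to free glycan, whose reducing end can epimerize or degrade.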